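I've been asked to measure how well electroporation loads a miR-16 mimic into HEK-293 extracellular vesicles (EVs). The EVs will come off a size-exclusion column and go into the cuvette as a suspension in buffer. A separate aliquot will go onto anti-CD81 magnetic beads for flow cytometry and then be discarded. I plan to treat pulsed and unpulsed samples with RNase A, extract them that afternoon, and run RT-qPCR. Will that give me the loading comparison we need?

What could leave mimic in my tubes apart from loading? The case I remember is electroporation of EVs while they sit on antibody-coated beads. Mimic adsorbs to those beads, partly survives washing and RNase, and raises the unpulsed signal until the pulse looks ineffective. That calls for blocking with poly(A) before cargo goes in.

But our beads only meet the flow cytometry aliquot, which never receives mimic and never returns to the experiment. My cuvettes hold free EVs. It makes no difference whether the antibody or the bead material does the binding, since neither is in the samples I will quantify.

For free EVs, RNase alone is adequate. Carrier would actually work against me, because it lowers measured loading in unfrozen free-EV samples, and mine will be extracted fresh.

So the plan stands. I'll add mimic, pulse one portion, leave the other unpulsed, and digest both with RNase A, with no carrier. Then I'll normalize miR-16 to U6 and report the pulsed-to-unpulsed ratio.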